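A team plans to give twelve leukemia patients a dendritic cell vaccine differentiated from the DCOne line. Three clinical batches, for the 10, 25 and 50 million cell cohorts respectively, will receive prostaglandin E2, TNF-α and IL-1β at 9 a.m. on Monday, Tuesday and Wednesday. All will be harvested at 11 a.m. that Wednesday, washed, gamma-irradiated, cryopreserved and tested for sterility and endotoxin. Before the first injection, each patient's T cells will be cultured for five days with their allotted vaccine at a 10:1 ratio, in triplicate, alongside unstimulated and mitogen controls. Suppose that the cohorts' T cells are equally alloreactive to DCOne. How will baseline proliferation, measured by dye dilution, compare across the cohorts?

If I follow the cells to their shared harvest, Monday's batch has spent 50 hours in the maturation cocktail, Tuesday's 26 hours and Wednesday's only two. Every assay uses a 10:1 ratio, so the clinical dose drops out, and what matters is the state of each stimulator cell.

At two hours, I picture a cell that has activated NF-κB and begun transcribing new genes, but has barely increased surface CD80, CD86, CD83 or HLA. That takes roughly a day. It is then washed free of cytokines, irradiated and frozen. Could it catch up after thawing? Irradiated cells can still make protein, and responding T cells supply CD40 ligand, so I expect some recovery. To erase the difference, though, these stressed cells would have to mature almost immediately. Even a day's delay costs responding T cells a division or more in a five-day assay.

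I also wonder whether 50 hours exhausts Monday's cells. Their cytokine output may wane, but costimulatory molecules generally remain high, so they should stimulate much like Tuesday's. Ordinary batch variation is probably smaller than the gap between two hours and a day, and sterility and endotoxin tests reveal neither.

I therefore expect strong, broadly similar proliferation in the 10 and 25 million cohorts, and lower proliferation, though above unstimulated controls, in the 50 million cohort. Mitogen responses should be comparable. The deficit would reflect an immature vaccine and would also confound the dose comparison. I would give every batch the same maturation time, such as 48 hours, and check phenotype and potency against common responder cells before release.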